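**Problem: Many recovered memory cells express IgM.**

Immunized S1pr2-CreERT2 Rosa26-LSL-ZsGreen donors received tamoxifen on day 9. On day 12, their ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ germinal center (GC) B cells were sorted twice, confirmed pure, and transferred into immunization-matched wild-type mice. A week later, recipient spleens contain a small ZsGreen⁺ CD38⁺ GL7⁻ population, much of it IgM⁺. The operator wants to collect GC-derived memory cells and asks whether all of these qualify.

Rejecting the IgM⁺ cells as contaminants would discard real GC progeny and make GC memory look more class-switched than it is. Around half of GC-derived memory can be unswitched.

**When origin is in doubt.** In a directly immunized reporter mouse, S1pr2-CreERT2 also marks activated B cells that become memory without entering a GC. They may account for half of labeled memory, even when tamoxifen is delayed. Separating them takes a division-history reporter, such as doxycycline-controlled H2B-mCherry, since isotype selection loses wanted cells and antigen bait can favor unwanted ones. Laboratories disagree on the extent of this mixing, so check it in your own model if you sort memory directly from donors.

**Diagnosis here.** The only green cells that entered these recipients were purified GC cells. Labeled activated cells and existing memory cells were left behind, and the hosts have no reporter of their own. The transfer therefore establishes GC ancestry, and the usual gate is correct.

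**Action.**

1. Prepare spleen suspensions, including one from a mouse that received no cells.
2. Stain for B220, CD38, GL7, CD95, IgM, and IgD. Add a viability dye and dump antibodies against CD4, CD8, NK1.1, and F4/80.
3. Select live, dump-negative singlets and then B220⁺ CD38⁺ GL7⁻ cells.
4. Place the ZsGreen threshold using the untransferred control, because autofluorescence matters when events are rare.
5. Collect every green cell in that gate, whatever its isotype or antigen binding.
6. Reanalyze a small aliquot if numbers allow, and file the plots with the donor purity records.

Report the sample as memory-phenotype cells descended from transferred GC B cells. No additional cross is needed.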